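Interferon staining is supposed to tell me whether low oxygen suppresses natural killer cells. In mixed blood cultures it shows suppression on day three but the opposite on day seven, probably because dividing control cells lose their output.

Blotting for nitrated protein should likewise show whether the antioxidant tempol acts in inflamed skin. The marker drops within half an hour but returns by the next day, possibly through renewed damage. In both cases, later changes overwrite a real early difference.

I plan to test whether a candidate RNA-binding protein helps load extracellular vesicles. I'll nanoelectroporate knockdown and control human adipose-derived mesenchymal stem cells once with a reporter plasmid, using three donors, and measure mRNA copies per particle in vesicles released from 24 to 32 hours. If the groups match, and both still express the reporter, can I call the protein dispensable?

I'd be judging a provoked response at one distant endpoint, by which time groups that once differed can converge. My control is a moving reference, like the well-oxygenated killer cells, and my harvest is the next-day skin sample. Once control loading has dwindled, a knockdown has little left to reduce, and I could dismiss a protein that matters.

Reporter expression wouldn't rescue the inference. Vesicle mRNA in this system tops out with cellular mRNA at roughly 8 hours, before particle release does at 12, then falls steeply while the cells stay full of transcript. Probably they are recovering from poration. I'll collect consecutive 4-hour fractions from both groups, starting at the pulse, and plot copies and particles separately. I'll compare loading across the control's early peak, keeping fractions through 32 hours to see whether knockdown merely delays it.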